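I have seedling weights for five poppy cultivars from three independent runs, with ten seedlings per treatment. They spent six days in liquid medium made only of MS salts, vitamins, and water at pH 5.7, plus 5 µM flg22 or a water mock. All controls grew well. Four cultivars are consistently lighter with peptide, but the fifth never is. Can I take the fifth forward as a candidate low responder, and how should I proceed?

Yes, take it forward. Responsive poppies can look insensitive when the treatment medium contains sucrose, but yours contains none, and the other cultivars show that the assay works in poppy. Analyse the weights you have. For each cultivar and run, calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight), then compare cultivars using runs as replicates. Before describing the fifth as insensitive to flg22 generally, check its reactive oxygen burst with luminol on leaf discs, alongside a responding cultivar.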